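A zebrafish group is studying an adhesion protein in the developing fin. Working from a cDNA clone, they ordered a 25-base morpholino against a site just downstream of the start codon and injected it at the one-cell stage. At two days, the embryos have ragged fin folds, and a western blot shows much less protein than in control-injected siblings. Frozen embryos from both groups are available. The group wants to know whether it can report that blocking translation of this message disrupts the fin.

The usual approach is to take the weaker western band as proof of blocked translation, but faulty splicing also lowers protein. An intronless reporter cannot exclude that explanation, because it is never spliced.

Consider where the design sequence came from. A cDNA records the message after its introns have gone, whereas the morpholino also meets pre-mRNA. There, a target spanning an exon–exon junction lies in two pieces, each beside a splice site. About 12 consecutive paired bases can be enough to cause intron retention, presumably by obstructing the splicing machinery. A target wholly within an internal exon can instead cause that exon to be skipped, even if it covers the start codon. Both events change the RNA's length, which leads to the test.

1. Map the target onto genomic sequence, using genomic PCR if needed. Count consecutive matches on each side of any junction.
2. Run RT-PCR on embryos given the dose that damages fins. Place primers in the exons flanking the junction or, for an internal exon, in the exons before and after it. Add an intronic primer for a long intron.
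3. Predict the products. Retained length equals normal length plus intron length, and skipped length equals normal length minus exon length. Partial inhibition leaves a normal band too.
4. Genomic DNA and ordinary pre-mRNA also yield the longer band, so require it to survive DNase, vanish without reverse transcriptase and be enriched over control-injected siblings. Sequence abnormal products and look for premature stops.
5. Quantify correctly spliced RNA against a reference transcript, since nonsense-mediated decay can make a large effect look faint.
6. Confirm the fin defect with a non-overlapping morpholino, and check splicing of close paralogues.

Evidence for retention at junction targets is thin and establishes neither its frequency nor a minimum match. Some morpholinos leave splicing intact, so let the RT-PCR decide what the report claims.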